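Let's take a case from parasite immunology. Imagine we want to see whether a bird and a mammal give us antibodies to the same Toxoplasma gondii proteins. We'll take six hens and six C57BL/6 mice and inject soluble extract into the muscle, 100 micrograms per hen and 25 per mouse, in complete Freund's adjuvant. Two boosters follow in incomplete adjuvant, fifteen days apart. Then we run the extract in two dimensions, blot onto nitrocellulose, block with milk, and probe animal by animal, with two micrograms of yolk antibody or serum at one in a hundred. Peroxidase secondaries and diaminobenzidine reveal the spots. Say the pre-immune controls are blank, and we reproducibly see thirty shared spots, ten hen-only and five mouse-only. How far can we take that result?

We can say that, under these protocols, hens and mice recognise largely overlapping sets of spots, with thirty of forty-five shared and some detected by only one host. The blank pre-immune blots tie the signals to immunisation, and probing animal by animal shows that no single unusual responder explains them.

Could the differences just reflect unequal sensitivity, given that we have not matched yolk antibody to serum? If one assay were simply more sensitive, we would expect its spots to include all those of the other. Instead, each reveals spots that the other misses, so a uniform difference in sensitivity cannot explain the whole pattern. An individual missing spot still means only that antibody was below our detection limit.

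Our result describes these hens and this mouse strain, rather than birds and mammals generally. We are also counting spots, and one protein can produce several. To name the shared and differently recognised antigens, we next cut the spots from a matching gel and identify them by mass spectrometry.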